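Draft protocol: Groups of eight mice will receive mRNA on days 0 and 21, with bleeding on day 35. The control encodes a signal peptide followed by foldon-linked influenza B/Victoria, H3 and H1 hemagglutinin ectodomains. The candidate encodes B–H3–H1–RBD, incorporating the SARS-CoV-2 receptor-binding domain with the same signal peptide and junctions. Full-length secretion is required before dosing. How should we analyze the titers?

Comments: Enlarging a fusion can confound a new antigen's effect with the displacement of an old one. B hemagglutinin can lose potency behind another domain despite foldons, probably because it needs a free N-terminus, and H3 may fall with it. That requires something upstream of B. Here B leads both chains and the addition is C-terminal, the order that preserves all three responses in mice. The ordinary two-group analysis is sufficient.

1. Measure hemagglutination inhibition against each strain and convert titers to log2.
2. Subtract the control mean from the candidate mean to obtain d.
3. Report 2^d, the geometric mean titer ratio, with its confidence interval for each strain.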